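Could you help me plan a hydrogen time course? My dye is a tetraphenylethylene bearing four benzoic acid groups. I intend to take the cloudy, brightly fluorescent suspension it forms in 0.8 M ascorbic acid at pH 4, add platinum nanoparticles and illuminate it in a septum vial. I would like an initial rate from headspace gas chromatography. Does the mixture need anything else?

Go ahead with the suspension as it is. Extra salt matters when a dye needs to assemble but remains dissolved in the donor, as cationic distyrylanthracene iodide does at 0.1 mM in 1 M ascorbic acid. Your carboxylic acid dye is cloudy and bright in the actual donor solution, so it has already aggregated. Add the platinum, purge with nitrogen and stir under steady light. Sample at regular intervals against a hydrogen calibration, with a dark control alongside. Take your rate from the early linear region, and run without sodium iodide.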